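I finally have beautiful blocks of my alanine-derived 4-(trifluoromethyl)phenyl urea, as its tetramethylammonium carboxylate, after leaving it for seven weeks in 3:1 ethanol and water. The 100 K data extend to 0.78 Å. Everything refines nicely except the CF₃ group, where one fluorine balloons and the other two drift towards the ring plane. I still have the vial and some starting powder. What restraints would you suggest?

Hold off on restraints until you know that the group still contains fluorine. Long standing in aqueous ethanol can turn this kind of aryl CF₃ into a carboxylic acid, even when the crystals look perfect. Your model would then contain ten surplus electrons, which could explain the ballooning atom. How often this happens is unknown, so I would proceed as follows.

1. Calculate a difference map without the three terminal atoms. A flat carbon with two peaks subtending about 123° points to carboxyl. Three peaks at about 106°, or a continuous ring, favour CF₃. Ignore the bond to the aryl ring, which is near 1.49 Å either way.
2. Submit mother liquor, rinsed blocks and starting powder for high-resolution negative electrospray. A drop of 23.998 Da relative to the powder signals conversion.
3. For carboxyl, refine two oxygens freely, seek the proton along O···O contacts of 2.5–2.7 Å, recount the cations and report the revised compound.
4. Only if fluorine is supported should you use two orientations with distance and displacement restraints.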